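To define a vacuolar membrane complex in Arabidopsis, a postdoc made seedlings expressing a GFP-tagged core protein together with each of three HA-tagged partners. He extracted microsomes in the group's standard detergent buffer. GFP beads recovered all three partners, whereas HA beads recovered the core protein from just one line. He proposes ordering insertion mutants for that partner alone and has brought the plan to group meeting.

Demanding recovery in both directions is customary, but it can throw away most of a complex's real members. His two negative HA captures therefore give no reason to shorten the order.

The better guide is whether each partner travels with the core protein under native conditions. He should solubilize microsomes gently, separate them by native PAGE and probe for GFP and HA. Wild-type seedlings belong on both blots, because antibody background can resemble a large assembly. A reproducible shared band, together with a pull-down in either direction that is clean in negative controls, earns a partner its place. A shared band alone is provisional.

The standard buffer also deserves scrutiny, since its detergent could dislodge one component without breaking up the others. For any partner lacking a band, he should step the concentration downward and blot again before making new constructs, dropping it or labelling it an associated protein. These behaviours are not seen consistently across labs, so a recognized subunit should go through the same procedure as a check.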